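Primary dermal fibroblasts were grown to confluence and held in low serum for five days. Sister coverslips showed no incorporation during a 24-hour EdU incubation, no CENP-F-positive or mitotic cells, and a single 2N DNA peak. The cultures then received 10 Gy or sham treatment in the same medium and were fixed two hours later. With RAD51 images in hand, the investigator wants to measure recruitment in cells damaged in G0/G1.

The G0/G1 nuclei on a coverslip are those already there at irradiation plus two daughters for every subsequent division. In growing cultures, that second term brings in damage from G2/M, unseen by a short EdU label, and calls for a parallel mitotic block. Here the EdU, CENP-F and DNA measurements verify a nondividing population, so the term is effectively zero. Phase at fixation therefore matches phase at exposure, and nocodazole is unnecessary. Score about 200 nuclei per condition in each of three experiments, and report the irradiated RAD51-positive fraction minus the sham fraction.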